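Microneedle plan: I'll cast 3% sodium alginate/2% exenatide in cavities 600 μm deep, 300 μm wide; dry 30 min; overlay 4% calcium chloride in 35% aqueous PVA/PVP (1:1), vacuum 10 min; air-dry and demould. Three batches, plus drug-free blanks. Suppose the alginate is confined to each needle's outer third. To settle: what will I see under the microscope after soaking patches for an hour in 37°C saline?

The outcome depends on whether calcium gels the alginate before the patch dries. The viscous overlay could slow its arrival, but small ions move through the water between polymer chains far more readily than bulk viscosity suggests. An alginate-filled distal third is about 200 μm long. Even with diffusion slowed tenfold, calcium would cross it in roughly ten minutes, and air-drying allows much longer. At roughly 0.3 M throughout a much larger overlay volume, calcium is also in ample excess. Substantial under-cross-linking is therefore unlikely.

Sodium in the saline could then displace calcium and loosen the gel. Dissolution within an hour would require extensive exchange, however, and plain saline contains no phosphate or citrate to capture calcium. The dissolving backing also releases its surplus calcium into the bath. Swelling and softening are more likely than disappearance.

After an hour, the PVA/PVP shafts and backing should have largely or wholly dissolved, leaving detached, translucent calcium alginate tips. These should be roughly conical, swollen and somewhat rounded, starting from dimensions of about 200 μm long and 100 μm across. Blanks should leave similar gels, so their persistence does not demonstrate exenatide retention. The tips are best sought at the bottom of the dish under phase contrast, before any saline is discarded.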